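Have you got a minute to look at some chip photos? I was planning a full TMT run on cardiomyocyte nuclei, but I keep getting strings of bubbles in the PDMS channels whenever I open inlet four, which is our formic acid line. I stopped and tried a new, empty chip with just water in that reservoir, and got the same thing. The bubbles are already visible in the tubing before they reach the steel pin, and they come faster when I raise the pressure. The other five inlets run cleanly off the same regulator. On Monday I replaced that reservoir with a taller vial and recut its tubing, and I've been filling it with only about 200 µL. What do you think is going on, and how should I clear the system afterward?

Most likely the recut tubing no longer reaches far enough into the liquid, so the pressurized vial is pushing gas into the line. I can't see the photos here, but bubbles upstream of the pin, with water and a fresh chip, point to that reservoir.

Vent the vial, push the tubing to just above the bottom, and fill until the end is at least 5 mm under. If you need to stay near 200 µL, use a conical vial or a narrow insert. Then disconnect the line from the chip and run it into a dish of water at low pressure.

If bubbles persist after the old air has cleared, look for a nick or loose joint in the tubing inside the vial, where headspace gas could enter. Replace that length, or go back to the old vial style.

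To clear the system, flush several line volumes of degassed water to waste, then reconnect with a droplet on both pin and port. Fill the chip, close the outlets and hold about 3 to 5 psi, well below your valve control pressure, for 10 to 20 minutes to drive trapped air through the PDMS.

Reprime with formic acid off the chip, and use a fresh chip for the nuclei, since residual acid suppresses TMT labeling. Mark a minimum fill line on the vial.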